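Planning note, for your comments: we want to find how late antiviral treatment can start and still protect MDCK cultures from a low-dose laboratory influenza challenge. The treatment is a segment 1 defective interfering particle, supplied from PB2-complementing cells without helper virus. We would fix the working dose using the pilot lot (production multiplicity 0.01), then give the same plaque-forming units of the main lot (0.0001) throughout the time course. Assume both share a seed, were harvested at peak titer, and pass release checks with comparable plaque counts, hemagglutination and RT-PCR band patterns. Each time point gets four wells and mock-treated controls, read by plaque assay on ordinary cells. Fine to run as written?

Could the treatment itself produce plaques in the readout? It shouldn't, since it cannot supply PB2 and the cells are ordinary. Could carried-over particles suppress plaques? That should be small at the dilutions usually counted. Could the lots differ through seed history or a badly timed harvest? The shared seed and peak harvests reduce both concerns.

Do equal plaque-forming units then mean equal protection? I am less sure of that. A plaque on complementing cells counts a particle able to start a spreading infection there. Protection requires something different. A particle can deliver interfering RNA, or trigger interferon, without being able to form a plaque. Such particles can greatly outnumber those you count.

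Why would their share differ between lots? The main lot starts with a hundredfold smaller inoculum. It needs more rounds of growth and probably more time at culture temperature. That changes the history of coinfection and the opportunity for particles to decay. Two lots could reach the same plaque titer with different amounts of uncounted activity.

Wouldn't the release checks reveal this? Only partly. Hemagglutination is coarse and counts active and inactive particles alike. Matching bands argue against a major new deletion species, but they don't measure how much functional RNA reaches cells. None of these checks measures interference.

Would the time course expose a weaker lot? Not clearly. Protection might fade early, and you would read an underdose as a short treatment window. Four wells and mock controls cannot separate those explanations.

So I would make one change before running it. Set the working dose on the main lot itself, with a short dilution series against your actual challenge, and use that lot throughout. The lots may prove equivalent, but I see a moderate risk that they differ enough to move your cutoff. If they do, I would tentatively expect the main lot to be weaker.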